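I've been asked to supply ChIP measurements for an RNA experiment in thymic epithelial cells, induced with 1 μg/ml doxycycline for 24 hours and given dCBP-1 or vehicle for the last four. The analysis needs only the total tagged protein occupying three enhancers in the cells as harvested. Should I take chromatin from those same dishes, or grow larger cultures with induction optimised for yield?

I hesitate because the drug can affect production of the protein I'm pulling down, and a change in supply can pass for a change in behaviour. Even brief CBP/p300 degradation can raise an inducible transgene's expression. If I were asking whether binding needs CBP/p300, the surplus could hide a loss despite spike-ins, and I'd titrate doxycycline in each arm.

But that error needs an inference about binding per molecule, and nobody is making one. If extra protein keeps these enhancers occupied, that occupancy is real and belongs in my answer. Changing the induction would describe different cells.

I'll split the original dishes between RNA and chromatin, keep the common dose, and run ordinary ChIP-qPCR, reporting total occupancy under each treatment.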